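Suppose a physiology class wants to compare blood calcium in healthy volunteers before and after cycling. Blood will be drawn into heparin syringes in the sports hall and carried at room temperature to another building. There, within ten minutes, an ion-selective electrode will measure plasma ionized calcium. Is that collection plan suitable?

Room-temperature heparin causes trouble when red cells wait days for Fluo-4 imaging, as their resting signal climbs. That calls for cold citrate-phosphate-dextrose-adenine, checked against fresh blood because labs' results vary. Here, however, an electrode promptly senses free plasma calcium, so at unchanged pH and with negligible dilution:

measured calcium ≈ original free calcium − the decrease from anticoagulant binding.

Citrate and EDTA remove nearly all free calcium. Ordinary heparin lowers it modestly, and calcium-balanced heparin largely compensates for that. Keep heparin, choose dry balanced syringes, fill them without air, and analyze promptly.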